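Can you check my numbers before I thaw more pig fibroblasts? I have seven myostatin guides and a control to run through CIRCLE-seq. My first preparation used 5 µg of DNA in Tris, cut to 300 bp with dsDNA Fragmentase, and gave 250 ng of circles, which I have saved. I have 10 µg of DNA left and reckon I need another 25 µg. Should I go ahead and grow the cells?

The usual approach is to scale input from measured yield, and its weakness is that it can lock in poor recovery from sonication, when switching to enzymes might spare the extra material. Your Fragmentase digest is already enzymatic and returns a healthy 5%, so that concern does not apply.

Go ahead and thaw the cells. Eight reactions take 2,000 ng of circles, leaving 1,750 ng to make. Dividing by 0.05 gives 35 µg, which is 25 µg beyond your stock. Harvest a little extra, and keep the extraction and digestion conditions unchanged.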